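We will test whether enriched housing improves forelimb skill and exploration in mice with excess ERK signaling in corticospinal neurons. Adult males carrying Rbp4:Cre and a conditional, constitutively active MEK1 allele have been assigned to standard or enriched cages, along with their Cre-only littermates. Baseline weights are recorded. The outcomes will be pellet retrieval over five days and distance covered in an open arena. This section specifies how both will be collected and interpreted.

**Preliminary check.** Rbp4:Cre also recombines in liver, which active MEK1 enlarges. We will assess hepatic recombination and liver-to-body weight ratios in a few age-matched animals per genotype.

**Collection.** We will not ration food, because these mutants can sicken and die even at 90% of starting weight. After a week of home-cage sucrose pellets, two habituation days and two shaping days, all groups will receive one daily 5-minute session following a 2-hour fast, with free feeding otherwise. The fast may rise to 4 hours if healthy pilot mice seldom reach. Body condition will be checked daily. Illness will end fasting and prompt veterinary review, and any death will prompt necropsy.

**Retrieval.** Mice making at least 20 shaping reaches will be included. We will model successes per attempt by genotype, housing and day, compare attempts and exclusions, and verify that controls improve.

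**Distance.** Any mutant deficit will be reported as lower spontaneous activity, with liver disease a plausible but untested cause. Cre-only littermates cannot exclude it, so improvement with enrichment will not establish restored layer V function.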